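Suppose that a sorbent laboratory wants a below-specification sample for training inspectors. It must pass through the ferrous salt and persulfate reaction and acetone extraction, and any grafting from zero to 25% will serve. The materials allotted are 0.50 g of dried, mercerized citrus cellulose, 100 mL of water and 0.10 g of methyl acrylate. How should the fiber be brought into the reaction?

A dried solid is to meet dissolved reagents, and poor penetration can leave much of such a material untouched. This cellulose grafts very little without a day's reswelling, probably because drying closes its pores. That spoils a preparation whenever a high yield is wanted.

Here, however, the only requirement is an upper limit. Even if all the monomer attached, grafting would be 100 × 0.10/0.50, or 20%. Closed pores may well lower that figure, but every lower value is acceptable too.

Add the dry fiber directly to the water, under a condenser in a fume hood. Add equimolar iron and persulfate at 40 °C, stir for 10–15 minutes, and introduce the monomer. Hold at 55–65 °C for two hours, then wash, extract, dry and weigh.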